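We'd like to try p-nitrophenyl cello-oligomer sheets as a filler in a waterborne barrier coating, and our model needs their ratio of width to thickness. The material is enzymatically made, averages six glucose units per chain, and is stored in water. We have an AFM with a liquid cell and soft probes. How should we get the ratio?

You'll have to attach the particles to something, and that choice becomes part of the measurement. Surfaces can present different versions of one material, perhaps by reshaping it or by catching different particles.

Graphite might seem a natural match for your aromatic label, but it gives soft, circular, badly tracked features. Their height is within about half a nanometre of the sheets on mica, so a believable denominator would hide an untrustworthy numerator.

Choose untreated, freshly cleaved mica, where the sheets appear rigid. Leave 60 µL at 4 mg/mL to dry on 1 cm² for 16 hours, rinse with water, and cover with 50 mM sodium acetate, pH 5.0. Tap gently and profile only isolated sheets. This recipe hasn't been compared with never-dried deposition, so report the ratio as that of dried, rehydrated particles on mica.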